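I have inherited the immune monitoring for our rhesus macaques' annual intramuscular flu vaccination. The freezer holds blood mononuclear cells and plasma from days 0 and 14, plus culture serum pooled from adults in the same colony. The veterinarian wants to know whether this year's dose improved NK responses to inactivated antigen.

Ordinarily I would compare CD107a and CD25 across visits in pooled serum, but our pool comes from vaccinated animals. Its IgG probably drives both markers already, so they could look flat despite a real effect. Nor can CD25 stand in for T cell help. In humans it depends on IgG and type I interferon, without detectable IL-2 dependence.

I need two experiments. For the cells, I'll pass half the pool over protein G, sterile-filter it and confirm about 95–98% antibody removal by ELISA. Both visits get 18 hours in 10% intact or depleted serum. My endpoint is IFN-γ, antigen minus control, then day 14 minus day 0. I'll separate animals by cytomegalovirus status if any are negative, since seropositive people show little boost.

For antibodies, I'll put each animal's two plasmas on its day 0 cells for six hours with antigen and compare CD107a. It may rise, although decreases also occur.

Human results differ between labs, and macaques are an extrapolation. My pilot must show that depletion lowers CD107a and CD25 while sparing IFN-γ.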